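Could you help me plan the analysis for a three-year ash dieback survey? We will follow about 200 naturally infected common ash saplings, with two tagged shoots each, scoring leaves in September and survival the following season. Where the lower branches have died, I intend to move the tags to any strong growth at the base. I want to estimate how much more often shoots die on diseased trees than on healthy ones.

A straight average over all your tags would risk understating that difference. Ordinary shoots have roughly four times the odds of dying on ash saplings with dieback as on those with little or none. Very leafy shoots, mostly collar sprouts on the sickest trees, go the other way, with less necrosis and far fewer deaths by the following season. That second pattern comes from a few shoots without matched controls, but plan for it, because your replacement rule steers tags towards such growth.

Define diseased and healthy trees by a yearly crown score. Put tags, including replacements wherever possible, on the terminal shoots of two lower branches. Each September, count all leaves, lesioned leaves and leaf scars. Next season, enter shoots as alive or dead, reserving "missing" for those girdled beneath the annual shoot.

Calculate your mortality contrast without the shoots bearing more than 20 leaves. Say that you removed them, and give their proportion of the sample, their necrosis and their mortality beside the main result.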